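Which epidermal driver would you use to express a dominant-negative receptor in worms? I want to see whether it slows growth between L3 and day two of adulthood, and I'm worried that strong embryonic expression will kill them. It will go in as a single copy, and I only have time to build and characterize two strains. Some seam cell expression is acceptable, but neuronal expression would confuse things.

I'd use the dpy-7 promoter in one strain and col-19 in the other only if you mainly cared about adult growth. For your window, I'd choose a drug-inducible design, because dpy-7 starts in the embryo and fades in adults, while col-19 starts around the final moult and misses L3.

My pick is the col-10 promoter, which is active in larval hypodermis and seam, driving the receptor with a fluorescent tag and an auxin degron on its cytoplasmic end. Insert it directly into an existing epidermal TIR1 strain. Keep mothers and young larvae on 1 mM auxin, then withdraw it around early L2, since recovery takes hours. Eggshells limit auxin entry, so check embryonic depletion by fluorescence, and lower the dose if recovery is slow.

Make the second strain col-19 driving the same receptor. It avoids embryonic expression and covers adulthood, when larval collagen promoters weaken. Use the tbb-2 3′ UTR, and inspect both strains for neuronal signal.

Measure the same animals at L3, L4 and adult days one and two, alongside the parental strain given identical treatment. Confirm that the receptor reaches the membrane before trusting a negative result, because a single copy may not outcompete the endogenous protein.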